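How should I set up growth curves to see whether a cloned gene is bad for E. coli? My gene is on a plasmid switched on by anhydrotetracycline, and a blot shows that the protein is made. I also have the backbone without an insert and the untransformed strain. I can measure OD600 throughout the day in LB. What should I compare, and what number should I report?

Most people would put inducer in the fresh medium, inoculate, and compare the curve with an untreated one. Unfortunately, such early exposure can slow cells carrying nothing but the backbone, so your gene may be blamed unfairly. Testing the untransformed strain will not warn you, because it can be unaffected. A backbone control exposes the trouble but does not cure it, since a harmful gene may look no worse than a control that is already growing badly.

The most useful change is to let the cells reach OD600 0.5 before inducing them.

Pick at least three colonies each of the construct and backbone strains, and grow them overnight. Take the untransformed strain along without antibiotic. Next morning, set each culture to 0.05 in inducer-free LB. When it gets to 0.5, share it between two flasks, one receiving anhydrotetracycline at 0.2 µg/mL and the other receiving solvent. Take a reading then and twice an hour for four hours, diluting anything too dense to read accurately.

Plot the backbone pair before anything else. If the treated curve falls behind, repeat with a smaller or later dose, and redo your blot under those conditions.

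Once that pair agrees, use an endpoint chosen beforehand, say two hours, to obtain D = log2(endpoint OD / OD at induction). Doublings work better than a fitted rate because the cells are leaving exponential phase. Report ΔD, meaning treated D minus untreated D, for each colony. Your gene is inhibitory if its values are reliably more negative than the backbone's. Look for filamentous cells, which make OD misleading, and retest any inhibitory large fusion with a short tag.

Growth arrest should still show, although gentle or gradual effects may escape you. The evidence for 0.5 covers few conditions. For a longer observation period, test backbone induction at 0.1, 0.25 and 0.5, then take the lowest density that does no harm.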